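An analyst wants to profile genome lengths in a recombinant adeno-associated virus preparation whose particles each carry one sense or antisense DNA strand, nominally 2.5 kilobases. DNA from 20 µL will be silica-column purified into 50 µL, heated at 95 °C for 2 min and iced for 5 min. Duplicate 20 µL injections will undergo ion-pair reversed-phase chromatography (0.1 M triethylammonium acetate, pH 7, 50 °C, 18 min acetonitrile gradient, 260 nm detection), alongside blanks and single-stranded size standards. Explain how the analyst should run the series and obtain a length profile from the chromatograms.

Your calibration requires sample and standards to be in the same physical state. The standards have no complementary partners, whereas your extract contains both strands in roughly equal amounts. Heating and icing separates them only temporarily.

Would enough pair again to matter? At an assumed 10¹³ genomes per mL, the eluate holds a few nanomolar of each strand, enough to anneal in roughly minutes to an hour at moderate salt. Cold, low-salt storage slows this, but injection concentrates the strands at the column head in 0.1 M triethylammonium at 50 °C, well below a 2.5 kilobase duplex's melting point. Substantial pairing is likely. Duplexes are retained differently, and truncated strands can hide by pairing with full-length ones. Your standards and blanks would still look fine.

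As written, the series will probably give a misleading length profile. Run it at about 90–95 °C on a heat-stable polymeric column with preheated mobile phase, confirming that a duplex of similar length and GC content melts completely. Inject a blank, standards, freshly denatured duplicates, then standards and a blank again. Convert retention to length using those standards, and report blank-subtracted areas as approximate mass fractions, dividing by length and renormalising for molar fractions.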